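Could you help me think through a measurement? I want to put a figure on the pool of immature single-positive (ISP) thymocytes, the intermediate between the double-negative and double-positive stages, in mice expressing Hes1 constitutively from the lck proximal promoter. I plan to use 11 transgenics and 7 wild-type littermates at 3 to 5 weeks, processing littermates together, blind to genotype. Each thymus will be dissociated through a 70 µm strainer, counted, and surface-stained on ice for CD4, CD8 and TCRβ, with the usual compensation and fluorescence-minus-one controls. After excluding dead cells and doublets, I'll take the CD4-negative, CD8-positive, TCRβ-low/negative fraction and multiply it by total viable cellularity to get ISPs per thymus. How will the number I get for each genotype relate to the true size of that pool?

Your gate is the standard definition of ISPs, so its frequency among live singlets multiplied by viable cellularity should approximate the true pool. The TCRβ cut removes the main lookalikes, mature CD8 single-positive cells. Handling losses will lower the count somewhat, while a few CD8-positive γδ and dendritic cells will raise it, with little effect on the comparison.

What could undo this is the transgene changing a marker you gate on. Hes1 is a repressor that can bind the Cd4 silencer, and double-positives outnumber ISPs so heavily that even a small fraction losing CD4 would inflate the transgenic count. However, those cells would have to lose nearly all their surface CD4 to enter your gate. Silencing depends chiefly on Runx complexes and developmental stage, so extra Hes1 alone is unlikely to achieve that, and modest dimming would leave them CD4-positive.

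The straightforward reading therefore holds. You should get a reasonable, probably slightly low, estimate in both genotypes, and a clear difference between littermates can be read as a difference in the ISP pool.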